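Read a rescue experiment hastily, and you may decide that a protein motif serves only for nuclear entry. Deleting it stops both entry and association with a partner, and an import signal added elsewhere restores both. Yet the motif can matter for association too, with the added signal possibly binding in its place. Whatever has a substitute looks unnecessary.

Now consider a question about replication.

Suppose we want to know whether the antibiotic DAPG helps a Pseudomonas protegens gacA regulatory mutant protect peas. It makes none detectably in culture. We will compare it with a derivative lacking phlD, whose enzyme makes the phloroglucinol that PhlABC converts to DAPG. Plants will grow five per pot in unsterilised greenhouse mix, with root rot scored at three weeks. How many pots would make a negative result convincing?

Again we remove one component and watch only the ending, which a substitute could preserve. Phloroglucinol from roots, microbes or the mix could cover for PhlD, as the added signal may for the motif. We would then dismiss DAPG while the bacteria were making it, and every extra pot would repeat the error.

No number of pots makes that negative conclusive. Even without gacA and phlD, these cells make DAPG when fed phloroglucinol, and they probably can in soil. Spend your pots on a third strain, an in-frame phlA deletion in the gacA background. Also grow all three on agar with and without 50 µg/mL phloroglucinol, and measure DAPG by HPLC. If only the phlA mutant protects less, and only it fails to respond to feeding, protection probably involves DAPG made from outside precursor.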